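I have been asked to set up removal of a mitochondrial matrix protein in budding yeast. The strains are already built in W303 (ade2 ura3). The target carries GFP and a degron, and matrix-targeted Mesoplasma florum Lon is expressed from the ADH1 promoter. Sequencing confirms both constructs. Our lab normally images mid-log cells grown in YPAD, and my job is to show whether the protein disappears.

The ade2 allele decides how I should grow these cells. In this background, Lon degrades tagged proteins detectably only once adenine runs low and growth slows, even with a constitutive promoter. Mid-log cells in YPAD would probably stay bright, and I would blame a perfectly good construct.

I will use synthetic complete medium with 2% glucose, uracil and just 19 mg/L adenine. Each fresh colony goes into 5 mL in a 50 mL tube, shaking at 30°C and 180 rpm for 16–18 hours. Then I will image directly, without diluting back. Reddening tells me the adenine is spent, so I must not add more to suppress it. The vacuolar pigment will show in the mCherry channel.

I expect most cells to lose most of their GFP. Because untagged mitochondrial GFP brightens during induction, I need protease-free and degron-free controls harvested alongside. A culture kept in high adenine will serve as the uninduced reference, and will also check the dependence in our strains, since its mechanism is unknown.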